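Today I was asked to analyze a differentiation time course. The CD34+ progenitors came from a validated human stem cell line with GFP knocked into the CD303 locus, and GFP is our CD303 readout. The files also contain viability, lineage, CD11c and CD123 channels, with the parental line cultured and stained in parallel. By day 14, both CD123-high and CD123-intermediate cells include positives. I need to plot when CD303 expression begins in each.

Is there any reason to discount the intermediate positives? There would be if the signal came from a CD303 antibody. In CD34-derived cultures, those cells can hold antibody nonspecifically, probably via CD64, even after an ordinary Fc block. I would then want human IgG combined with a commercial blocker before believing them.

Our signal is GFP made inside the cell, though. There is no CD303 antibody for a receptor to capture, and blocking could not change this readout. I can go ahead with the files I have.

I'll compensate, select live, lineage-negative, CD11c-negative singlets, and split them by CD123. For each day and subset, I'll set the GFP threshold on the matching parental cells, which accounts for autofluorescence and spillover. Then I'll divide GFP-positive events by all events in the subset and plot that against time, with median intensity beside it.

The intermediate positives stay in. I'll label the axis as CD303 reporter expression and mark the first day each subset rises clearly above its parental background.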